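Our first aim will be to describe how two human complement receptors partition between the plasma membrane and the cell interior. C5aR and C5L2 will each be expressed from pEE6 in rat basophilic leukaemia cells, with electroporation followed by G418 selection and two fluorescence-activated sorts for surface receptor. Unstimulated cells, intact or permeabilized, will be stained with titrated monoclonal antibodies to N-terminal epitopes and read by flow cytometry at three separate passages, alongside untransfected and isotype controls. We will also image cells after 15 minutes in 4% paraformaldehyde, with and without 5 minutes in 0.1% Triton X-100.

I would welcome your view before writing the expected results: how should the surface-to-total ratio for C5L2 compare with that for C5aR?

I start with the trafficking rates. Unstimulated C5aR mostly stays at the plasma membrane, whereas C5L2 internalizes and recycles without ligand. As a rough illustration, with return to the surface at 3% per minute, internalization at 0.5% per minute leaves about 85% outside, while 7% per minute leaves 30%. Either balance settles within an hour or two, far faster than the cells grow out after sorting.

Could overexpression create the internal C5L2 pool? Stable lines might carry roughly 100,000 to a million receptors per cell, which could strain folding and export. But to explain a gap that large, over half the C5L2 would have to be retained while its close relative, in the same vector and host, escaped. That seems unlikely, especially as native C5L2 is also largely intracellular in leukocytes. Saturating endocytosis would instead narrow the gap.

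I also wonder whether two surface sorts could select the difference away. They enrich for the amount of surface receptor, which can vary tenfold or more with expression, so they should mainly collect high expressers. Erasing the difference would require a heritable, nearly threefold rise in the surface fraction. Some upward bias is more plausible.

I would therefore predict a clearly lower surface-to-total ratio for C5L2, roughly 0.2–0.5 against 0.7–0.9 for C5aR in these lines. Permeabilization should increase C5L2 staining substantially and reveal cytoplasmic puncta, while adding little to the mainly peripheral C5aR signal.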